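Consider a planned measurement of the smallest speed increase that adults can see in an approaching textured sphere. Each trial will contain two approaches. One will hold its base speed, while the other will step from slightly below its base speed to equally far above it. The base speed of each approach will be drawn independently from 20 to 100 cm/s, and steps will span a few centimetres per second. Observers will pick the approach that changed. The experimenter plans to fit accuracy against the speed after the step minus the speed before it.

The right scale follows from the information a trial offers. Write the step as running from B − d to B + d, where B is the base speed, and give each speed estimate independent Gaussian noise σ.

If both approaches shared one base, their final speeds would differ by d, giving d′ = d/(√2σ). That has the same form as ordinary speed discrimination, so quoting 2d would double the apparent threshold of someone using this cue.

Here each approach has its own base. If the bases have standard deviation τ, the variance of the difference in final speeds becomes 2σ² + 2τ². A range of 20 to 100 cm/s swamps a d of a few centimetres per second or less, leaving final speeds almost useless. The same holds for starting speeds.

Subtracting the early speed from the late speed within an approach cancels B. What remains, apart from noise, is 2d for the changing sphere and zero for the steady one. The useful signal is therefore the full step. Fit accuracy against it as planned, and report the step that gives 75% correct.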